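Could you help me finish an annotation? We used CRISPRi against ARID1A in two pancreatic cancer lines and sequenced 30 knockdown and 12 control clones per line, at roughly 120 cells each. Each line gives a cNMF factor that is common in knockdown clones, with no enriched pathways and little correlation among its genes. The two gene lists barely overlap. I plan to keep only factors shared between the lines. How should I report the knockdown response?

Test those two factors before filtering. Both could reflect cells becoming different from one another, a response that can recur through different genes.

1. For each factor, select its top 20 genes and the top 5% of cells with nonzero usage. Compute median cell-cell Pearson correlation in 200 samples of up to 100 cells.

2. Measure each clone's median distance to its centroid in 30 principal components, requiring 20 cells. Find the Spearman correlation of this dispersion with median usage.

3. Independently permute 1,500 variable genes plus the factor's top 50 across cells. Refit 30 shuffles at your original rank and recompute both statistics, retaining observed dispersion. Test for low similarity and high correlation using P = (1 + null values at least as extreme)/(1 + null factors).

4. Repeat at matched depth and within knockdowns, and check whether usage tracks single-cell ATAC peak entropy.

If these agree, report a signature-poor axis of transcriptional variability. Decide separately for each line, because not all lines show it. Call a factor technical if it tracks quality, and otherwise leave it unresolved.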